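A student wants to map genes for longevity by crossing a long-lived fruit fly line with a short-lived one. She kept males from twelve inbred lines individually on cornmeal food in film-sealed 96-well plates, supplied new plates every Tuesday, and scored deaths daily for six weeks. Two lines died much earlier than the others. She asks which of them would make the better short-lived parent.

**1. Each male spent seven days at a time sealed in with moist food. Why does that matter?**

Condensed droplets appear to kill flies accidentally, and lines differ in tolerance. Her cross could map sensitivity to wet housing.

**2. What should she do before choosing?**

She should retest every line, replacing the 96-well plates every 2–3 days. Bigger wells do not help and may harm older flies.

**3. Which parent should she pick?**

She should pick one that remains short-lived. Water's role is unproven, but a gap that narrows with frequent replacement is doubtful evidence of faster ageing.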